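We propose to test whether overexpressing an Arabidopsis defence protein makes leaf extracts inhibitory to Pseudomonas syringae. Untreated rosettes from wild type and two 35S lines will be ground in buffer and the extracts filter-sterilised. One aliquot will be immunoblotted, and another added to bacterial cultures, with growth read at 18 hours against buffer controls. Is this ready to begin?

Expression is checked once and bacteria are added afterwards, so I considered whether the challenge could make the check obsolete. That happens when the cells making a product respond to the treatment. In infiltrated leaves, native genes can be induced and 35S output may fall, stay level or rise. Results vary by laboratory, so such experiments need verification in the infected tissue.

All of that requires living plant cells to meet the bacteria. Here they are destroyed first, and the blot samples the very extract that the cultures receive. It is therefore the right measure of what was supplied. Proceed as written, with one blot of each extract.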